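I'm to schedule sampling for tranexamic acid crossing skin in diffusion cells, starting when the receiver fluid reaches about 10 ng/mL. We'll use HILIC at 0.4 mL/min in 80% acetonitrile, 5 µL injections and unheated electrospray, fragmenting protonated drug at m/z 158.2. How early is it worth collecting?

That depends on sensitivity, and I'm assuming that detection makes just one species. Conditions that drive one change often drive another, draining the expected form. Hot thiolate, meant to strip methyl groups from two neighbouring sulfurs, can instead expel a sulfur and close a ring.

My source can attach acetonitrile along with the proton, probably partly through incomplete drying. Fast flow and extra nebulizing gas push nearly everything into that adduct, even as total signal rises. Early samples could look empty, giving me a false lag.

Before fixing times, I'll scan through the column, recording both ions while varying both flows. If the adduct dominates despite strong drying, I'll quantify on 199.3 → 95.1 against a labeled standard's adduct. That lowers the plasma limit roughly sixfold, but I'll verify 10 ng/mL in receiver fluid.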